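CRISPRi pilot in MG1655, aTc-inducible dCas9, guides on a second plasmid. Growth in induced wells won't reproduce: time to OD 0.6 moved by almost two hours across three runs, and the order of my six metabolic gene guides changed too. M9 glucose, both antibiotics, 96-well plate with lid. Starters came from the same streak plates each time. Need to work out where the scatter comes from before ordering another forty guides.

My best bet is the state of the starters. Differences in time spent in stationary phase, inoculum size or LB carryover can easily shift lag in M9 by two hours, and by different amounts for each strain. Replot your existing curves as log OD after subtracting blanks. Parallel but shifted curves point to the starters, especially if uninduced wells moved too. Changed slopes only in induced wells point to aTc or escape mutants.

Restreak from frozen stocks, since your plates have been ageing between runs. Grow starters in the same M9 glucose with both antibiotics for a fixed time, dilute and regrow to OD600 0.2 to 0.4, then start every well at 0.005. Matching the inoculum matters especially with CRISPRi, because existing enzyme takes several doublings to dilute out.

Induction is the next suspect. Use single-use aTc aliquots from one batch, kept dark, and one master mix at a saturating dose, usually 100 to 200 ng/mL. Lower it if a nontargeting guide also slows markedly. Lidded plates also evaporate unevenly, so fill the outer wells with water, use 150 µL cultures, and shuffle positions between runs.

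Escape is likelier if one colony ignores induction or a culture stalls and then takes off. Retest those cells in fresh aTc. If they no longer respond, sequence the guide and dCas9, and use fresh transformants.

To locate the scatter, run the six guides and a nontargeting control from two colonies each, with and without aTc, in duplicate. That fits in 56 inner wells. Repeat on three days, and see whether the disagreement lies between wells, colonies or days, which implicates the plate, the clones or starters, or the daily setup respectively. Score growth rate after knockdown sets in, relative to the control, because time to OD 0.6 mixes lag with rate. Order the forty once strong and weak guides separate consistently, even if near ties still swap places.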